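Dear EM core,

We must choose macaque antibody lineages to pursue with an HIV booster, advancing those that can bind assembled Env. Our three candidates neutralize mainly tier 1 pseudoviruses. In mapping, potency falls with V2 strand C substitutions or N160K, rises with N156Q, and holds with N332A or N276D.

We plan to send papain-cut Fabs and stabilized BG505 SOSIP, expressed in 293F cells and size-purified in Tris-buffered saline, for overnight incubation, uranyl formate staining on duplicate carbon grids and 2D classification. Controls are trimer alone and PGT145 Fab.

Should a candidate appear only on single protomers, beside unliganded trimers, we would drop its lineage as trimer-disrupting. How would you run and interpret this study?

A Fab seen on a single protomer could have arrived there by several routes. It might have bound an intact trimer that then fell apart overnight, captured a protomer released spontaneously, or formed a complex that broke during staining. The first and third routes involve binding assembled Env, which is exactly the criterion for advancement. Neighbouring unliganded trimers do not distinguish them, because those may simply be the molecules that never bound.

The mapping makes this ambiguity important. Dependence on strand C and N160 points to the V2 apex, where the protomers meet. Improved potency without the N156 glycan, together with mainly tier 1 activity, suggests a partly hidden epitope exposed when the apex opens. Such an antibody could bind closed, stabilized BG505 poorly, or destabilize it after binding. Moreover, neutralization is already evidence that the candidates engage functional Env on sensitive viruses, where membrane anchoring helps hold the subunits together.

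General preparation problems are less worrying. Size purification removes most initial monomer, 293F cells provide suitable glycans, and Tris avoids the precipitation that phosphate causes with uranyl stain. Trimer alone tests for background breakdown, while PGT145 confirms an intact apex. However, PGT145 favours and stabilizes the closed trimer, so its success cannot show that a candidate's complex would survive.

The study should proceed with two changes. First, prepare grids within minutes of mixing and at roughly one hour, as well as overnight, with matched controls. Bound trimers giving way to bound protomers would support binding followed by disassembly. Second, replace the rejection rule with a binding test on cleaved, membrane-anchored Env from BG505 and a neutralized strain, advancing lineages according to that result and the early grids. Confidence is high that overnight protomer images alone risk discarding a qualifying lineage, although whether boosting could extend it to closed, tier 2 Env remains uncertain.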